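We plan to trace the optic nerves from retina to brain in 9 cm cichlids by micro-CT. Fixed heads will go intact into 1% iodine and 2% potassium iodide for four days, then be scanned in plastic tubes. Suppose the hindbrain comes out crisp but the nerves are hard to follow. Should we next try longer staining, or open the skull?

Notice where the image would be failing: beside structures that collect far more contrast agent than your target. Anything that opaque changes the spectrum of the X-rays crossing it, an effect called beam hardening, and throws false streaks over its surroundings.

Fish lenses become such objects in iodine, and your nerves begin just behind them. A dark streak could make a well-stained nerve seem to stop. A crisp hindbrain would also argue against poor penetration, so extra soaking might only add shrinkage.

Look for streaks radiating from the orbits, and try fresh heads with both lenses removed before staining. Open a small slit at the corneal margin, divide the ligament and muscle holding each lens, and lift it out without traction. Leave the eye cups, which anchor your nerves. Keep the skull closed and repeat the four days, stirring each head in 50 mL of stain changed daily.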